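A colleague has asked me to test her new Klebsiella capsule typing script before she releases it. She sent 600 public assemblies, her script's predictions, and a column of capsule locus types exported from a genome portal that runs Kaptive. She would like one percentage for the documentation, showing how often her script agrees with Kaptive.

Which Kaptive result does she mean, though? The export records what the portal got with its own inputs and configuration. With Salmonella serotyping, precomputed and fresh calls from one program can differ enough to explain most of another tool's apparent failures. Whether that holds for Klebsiella I don't know, but a rerun will tell me.

My first job, then, is to run Kaptive on these exact files and log the version and settings. That gives me three fractions of matching calls: portal against mine, portal against hers, and mine against hers. If she and I keep departing from the portal towards the same type, her script may be fine.

Two programs can share a mistake, so I still want to see the sequences. I'll put the contested capsule genes in a tree with references and uncontested genomes, then cluster core alleles and gene content. I won't take the closest core genome's type as a verdict, since that neighbour may have another capsule.

I'll overrule the portal only where rerun, tree and clusters concur. She gets concordance, calculated with and without the unsettled groups.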